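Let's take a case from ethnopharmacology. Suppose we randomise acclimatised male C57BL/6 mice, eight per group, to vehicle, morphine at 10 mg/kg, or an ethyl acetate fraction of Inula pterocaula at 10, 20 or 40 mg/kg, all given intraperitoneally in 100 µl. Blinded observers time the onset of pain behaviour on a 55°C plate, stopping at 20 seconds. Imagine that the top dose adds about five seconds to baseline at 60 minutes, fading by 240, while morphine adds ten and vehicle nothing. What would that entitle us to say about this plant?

I picture the mouse being restrained, injected and returned to its cage. Handling stress can briefly blunt pain, but vehicle mice share that experience and show no change. Over the next hour it absorbs the fraction, then lands on the plate, where it must both feel the heat and organise a lick or jump.

Could it simply be too drowsy to respond? Against a baseline of roughly six to ten seconds, five more is substantial. Mildly sleepy mice are roused by transfer and a 55°C surface, so I would expect that delay to require fairly marked sedation or clumsiness. Nothing described suggests this, although latency alone cannot exclude it. Recovery by 240 minutes argues against lasting injury but fits either sedation or analgesia. A rotarod test at 40 mg/kg and 60 minutes would help separate them.

I would say that this fraction, injected at 40 mg/kg, reversibly prolongs hot plate latency in male mice, most likely through antinociception, with motor effects still to be checked. The increase is about half of morphine's at these doses, though the cutoff may truncate morphine's effect. That is reasonable preliminary evidence of analgesic activity, but it does not establish an opioid mechanism or show that a traditional oral preparation works.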